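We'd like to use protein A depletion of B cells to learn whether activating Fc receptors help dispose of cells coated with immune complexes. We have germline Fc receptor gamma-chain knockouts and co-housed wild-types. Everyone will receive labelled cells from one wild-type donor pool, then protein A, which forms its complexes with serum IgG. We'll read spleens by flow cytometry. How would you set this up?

Most people would worry that the knockout's B cells are unusually hard to delete, but your shared donor pool takes care of that. My concern is that you're treating one deletion as one defect. Biological functions lean on each other, and collateral losses inflate the apparent importance of the intended one. An E. coli library deletion of the activator yqhC, for instance, also removes part of its target gene, making the activator seem indispensable for that gene's activity.

Your vulnerable neighbour is the antibody pool. If growing up without these receptors changes it, protein A may form poorer complexes, and you would mistake that for failed disposal. This is the probable explanation for weak depletion in C1q knockouts, though only a suspicion in your line.

Test it by giving both genotypes the same IgG. Don't settle for matching serum totals, as subclasses support depletion very unequally. Run agent and vehicle in each genotype, with and without 1 mg of single-batch polyclonal human IgG, injected intraperitoneally 24 hours before the cells. Challenge four hours after transfer and harvest at 72 hours. If the gap closes, the receptors are dispensable given suitable antibody. If it persists, a direct role becomes more plausible.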